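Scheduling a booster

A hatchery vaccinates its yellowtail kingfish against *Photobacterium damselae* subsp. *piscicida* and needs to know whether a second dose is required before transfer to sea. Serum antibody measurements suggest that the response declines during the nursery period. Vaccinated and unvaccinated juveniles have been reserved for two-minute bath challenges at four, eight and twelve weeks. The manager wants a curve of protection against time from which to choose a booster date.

Each point on the curve is a relative percent survival, 100 × (1 − vaccinated mortality/control mortality), and is unstable when few controls die. Brief baths kill intact kingfish only sporadically, even at 10⁷ CFU/mL, probably because skin and mucus restrict entry. Chance fluctuations can then resemble waning immunity, and adjusting the concentration is unlikely to help.

Standardize entry first. With ethical approval, give each anesthetized fish a single 1–2 mm scalpel cut on the tail just before its bath, with the operator unaware of its group. About three weeks before each challenge, test 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL in cut, unvaccinated fish in duplicate tanks, and choose the level producing 60–80% mortality. Include intact fish, since evidence for the technique is slender.

Marked groups should share tanks in equal numbers, as infection rarely passes to uninjured fish. Fresh cuts may raise that risk, so hold cut, sterile-bath controls both among them and on separate water. Euthanize moribund animals and confirm infection from the kidney.

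The resulting curve tracks protection beyond the skin, and the booster recommendation should say so.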